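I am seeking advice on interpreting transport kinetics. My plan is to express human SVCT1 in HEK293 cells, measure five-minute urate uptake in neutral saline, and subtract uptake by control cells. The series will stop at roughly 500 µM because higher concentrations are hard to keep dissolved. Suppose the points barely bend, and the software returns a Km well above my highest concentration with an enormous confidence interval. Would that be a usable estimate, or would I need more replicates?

Such a fit would tell you the initial slope, Vmax/Km, and little about either constant. Many pairs of values draw almost the same line, so extending the range will help more than repeating it.

You can dissolve more urate at pH 10. Although dianion formation and cell stress seem to argue against that, human SVCT1 in HEK293 cells can take up tracer urate at about its neutral rate during five minutes at that pH. The reason is unknown.

Begin by confirming this in your hands. Give expressing and control cells 10 µM labelled urate for five minutes at pH 7.4 and pH 10, keeping sodium equal. For the alkaline condition, use Krebs–Ringer with 20 mM CAPS. Compare the control-subtracted rates, measure the buffer's pH afterwards, and check that the cells remain attached and exclude a viability dye.

If all is well, make the entire series in the alkaline buffer, ending at 1.5 mM. Establish that accumulation is proportional to time over five minutes under these conditions. Then subtract control uptake at each concentration S and fit the rates to v = Vmax × S/(Km + S). Expect to reach only about half of Vmax, so the constants will still be loosely constrained and should be given with their intervals.

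Take care over what they describe. Equal tracer uptake could reflect a transporter indifferent to alkali, but it could also reflect Km and Vmax rising together. If your argument needs physiological affinity, repeat the two-buffer comparison at about 500 µM. Unequal rates there, despite equal tracer rates, mean that the kinetics have changed and the alkaline Km should not be read as physiological.

Should the first check show lost activity or damaged cells, keep the neutral data and report clearance, which is rate divided by concentration. Otherwise, extend the series and publish the constants explicitly as pH 10 estimates.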